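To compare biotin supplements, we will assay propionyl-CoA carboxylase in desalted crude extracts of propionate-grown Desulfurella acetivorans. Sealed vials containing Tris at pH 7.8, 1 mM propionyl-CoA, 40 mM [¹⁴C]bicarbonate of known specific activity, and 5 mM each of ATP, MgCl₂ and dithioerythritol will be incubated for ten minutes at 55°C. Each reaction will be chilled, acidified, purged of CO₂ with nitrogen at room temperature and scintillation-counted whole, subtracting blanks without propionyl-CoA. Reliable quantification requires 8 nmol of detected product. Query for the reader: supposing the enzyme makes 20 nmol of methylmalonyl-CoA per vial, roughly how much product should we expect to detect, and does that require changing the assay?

Each carboxylation fixes one bicarbonate carbon, so 20 nmol of methylmalonyl-CoA starts out as 20 nmol of carbon at the known specific activity. To fall below 8 nmol, I would have to lose more than 60% of that label before counting.

The thioester may partly hydrolyse at 55°C and pH 7.8, or transfer its acyl group to dithioerythritol. That would matter if I were measuring an intact CoA ester peak, but methylmalonate keeps the labelled carboxyl and is nonvolatile. Likewise, epimerase and mutase in a propionate-grown extract could carry the product to succinyl-CoA and then succinate. Counting the whole reaction captures all of these.

Real loss requires releasing the label as CO₂. Desulfurella has a citric acid cycle, but taking succinate onward to a decarboxylation step needs electron acceptors and cosubstrates that desalting largely removes. Reversal of the carboxylase is disfavoured by 5 mM ATP and 40 mM bicarbonate, with little ADP or phosphate initially present. Direct enzymatic decarboxylation is conceivable, but nothing here points to an activity that would remove most of the product in ten minutes. Chemical decarboxylation of malonic acids needs substantial heating, whereas these samples are chilled before acidification and purged at room temperature.

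Could the count mislead me in other ways? Sealed vials retain the labelled bicarbonate, and at 40 mM it overwhelms any unlabelled carbon from a desalted extract. Residual bicarbonate and fixation independent of propionyl-CoA appear in the blanks and are subtracted. Desalting also strips out the endogenous acceptors that would make that background large.

I expect to detect close to 20 nmol, perhaps slightly less, as acid-stable labelled product. I am confident that this will clear the 8 nmol requirement, so the assay should be run unchanged.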